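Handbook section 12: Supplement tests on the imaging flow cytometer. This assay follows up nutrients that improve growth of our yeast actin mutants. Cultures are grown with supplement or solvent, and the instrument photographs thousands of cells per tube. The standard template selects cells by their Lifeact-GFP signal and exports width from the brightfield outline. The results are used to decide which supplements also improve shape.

Even these brightfield widths come from cells expressing Lifeact, which may partly correct shape and conceal rescue. Evidence is limited, so check each mutant.

1. Run tagged and untagged mutant and wild type, with and without supplement. Gate on brightfield so that untagged cells count.
2. Compare untreated widths and treatment responses across biological replicates. If tagging shifts either, use untagged results, because counting more cells cannot remove bias.
3. Repeat with a supplement-degrading enzyme deleted, including untreated controls. This may uncover rescue, and stronger rescue favours the intact molecule over nutrition.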